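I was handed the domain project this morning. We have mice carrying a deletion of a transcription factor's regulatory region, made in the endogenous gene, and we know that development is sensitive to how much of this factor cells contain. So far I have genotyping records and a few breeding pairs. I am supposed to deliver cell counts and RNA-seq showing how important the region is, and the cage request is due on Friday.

My first thought is to breed homozygotes, but would two copies give normal protein? If this region helps shut down its own gene, I could get two or three times the usual amount. That surplus could cover part of the defect, and a striking phenotype would not tell me otherwise.

So I need to order a null allele now, since adding it later costs months. I will cross Δ/+ with +/− for Δ/− and littermate controls, intercross Δ/+, and arrange a complete-loss reference.

Before booking sequencing, I will measure protein by intracellular flow in stage-matched cells, checking that the antibody's epitope survives the deletion. From geometric means, I get R = (mutant − null)/(wild type − null). Whichever of Δ/− and Δ/Δ lands closer to one goes against +/+. If one copy undershoots, I also need the +/− comparison.

I will phenotype both mutants, because a worse defect with less protein, while +/− stays near normal, would support compensation. This reasoning rests on one factor, and if my protein is unchanged, homozygotes will do.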